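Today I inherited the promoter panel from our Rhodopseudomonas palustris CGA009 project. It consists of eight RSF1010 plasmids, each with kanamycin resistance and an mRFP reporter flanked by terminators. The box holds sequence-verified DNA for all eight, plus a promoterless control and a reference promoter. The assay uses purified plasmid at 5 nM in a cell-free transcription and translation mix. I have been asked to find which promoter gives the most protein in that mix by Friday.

I should use these plasmids as they are and compare their fluorescence directly.

RSF1010 with kanamycin would worry me in growing CGA009. That combination can fall below one plasmid per chromosome while the culture still grows, making a good promoter look feeble. For that job I would choose gentamicin and measure copy number in the exact construct. But I am pipetting a known amount of template into a mix with no dividing cells. Nothing has to inherit the plasmid, and no antibiotic has to enforce its presence. Swapping markers would only cost me the week.

My plan is the ordinary one:

1. I will clean all the DNA preparations the same way, since leftover salt, ethanol or RNase can suppress the reaction.
2. I will quantify them with a fluorescent DNA dye and convert to molarity using each plasmid's length and about 650 g/mol per base pair. Getting every template to 5 nM deserves the most care.
3. I will set up triplicate reactions from one master mix, including the reference, the promoterless plasmid and a no-DNA blank.
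4. I will keep volume, temperature and air space equal, because mRFP needs oxygen to mature.
5. I will read fluorescence over time at a fixed gain that does not saturate, then choose a common endpoint after the curves level off.
6. I will calculate relative output as (sample − promoterless) / (reference − promoterless).
7. I will repeat the run with fresh DNA preparations to see whether the order holds, treating promoters that I cannot distinguish as tied.

Friday's report will give each promoter's mean and spread, labeled as output in this cell-free mix.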